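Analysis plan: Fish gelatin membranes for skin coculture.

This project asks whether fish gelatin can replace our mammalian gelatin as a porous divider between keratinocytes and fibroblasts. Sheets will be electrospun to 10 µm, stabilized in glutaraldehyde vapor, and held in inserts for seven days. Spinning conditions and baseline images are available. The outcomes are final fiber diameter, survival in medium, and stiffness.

Treating bare sheets could make us reject a usable material simply because chamber humidity merged its fibers. Gentler treatment would risk dissolution instead. We will therefore form each sheet on a 175 µm bed of polyvinylpyrrolidone (PVP) fibers and keep the layers joined for 90 minutes over 25% glutaraldehyde, in a closed container under a fume hood.

The primary measure is mean diameter after exposure minus mean diameter before, using about 100 gelatin fibers each time. We expect a value near zero. A continuous film on the reverse will count as normal: PVP loses its own structure, apparently by absorbing water, without filling the gelatin's pores. Because the benefit is unquantified and fish gelatin may behave differently, unbacked controls will be processed with matching mat area and chamber volume.

Stacks will be secured in inserts while dry, soaked free of PVP, quenched for four hours in 2 M glycine, and washed twice before survival is scored. Stiffness will be measured wet without PVP, since dry stacks can read ten thousand times too high or more.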